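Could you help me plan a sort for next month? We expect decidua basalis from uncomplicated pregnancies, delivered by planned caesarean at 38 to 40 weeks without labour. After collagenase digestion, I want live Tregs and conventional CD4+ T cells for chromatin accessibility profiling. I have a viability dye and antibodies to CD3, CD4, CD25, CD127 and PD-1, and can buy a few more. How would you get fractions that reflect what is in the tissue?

Add CD26, and draw your Treg gate on CD25 against CD26 with no restriction on CD127. Your present panel points towards the blood gate, CD25-high CD127-low. Some Tregs in collagenase-digested term decidua express CD127, and whichever ones lie above that line would be absent from your libraries. CD26 offers a workable separation because it stays low on decidual Tregs and is expressed by conventional CD4+ cells.

Here is how I would proceed.

1. Buy FOXP3 and Helios antibodies as well. They need fixed cells, so they will serve for checking the gates while the live sort uses surface markers.

2. Select live CD3+ CD4+ singlets. Mark the CD25-high CD26-low region for Tregs, and simply take CD25-low/intermediate cells as conventional.

3. Keep PD-1 out of both gates. It runs higher on both lineages in decidua than in maternal blood, so brightness alone doesn't make a cell regulatory.

4. Do a rehearsal on your own digest, because not every lab sees the same pattern. Stain an unsorted portion with the surface panel, including CD4, CD25, CD26 and CD127. Fix it, then stain for the two transcription factors.

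5. Without moving the CD25-high boundary, apply CD26-low and CD127-low gates in turn. For purity, work out what percentage of each gate has both factors. For recovery, work out what percentage of all CD4+ cells with both factors falls in each gate. Recovery is the part that restaining your sorted cells would miss. It isn't settled that CD26 does better, so weigh both numbers before committing samples.

6. Treat the Treg tube as enriched when you read the chromatin profiles. With CD26 gating, something like four cells out of five should be positive for FOXP3 and Helios.

Book the rehearsal first, and unless it favours the other gate, make your libraries from the two fractions in step 2.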